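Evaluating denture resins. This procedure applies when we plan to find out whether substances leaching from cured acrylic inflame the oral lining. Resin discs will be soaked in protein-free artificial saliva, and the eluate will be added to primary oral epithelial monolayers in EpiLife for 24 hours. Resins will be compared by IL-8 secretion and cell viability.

1. Prepare disc-free saliva alongside the eluates. On these monolayers, 5–20% saliva alone lifts IL-8 with concentration, up to some 15-fold, while viability looks fine, so a harmless resin can appear irritating.
2. Switch to 3D EpiOral when possible, because saliva doesn't consistently lift its IL-8.
3. Measure every endpoint across a blank series, since viability misses this response. Use 5–20% against medium for monolayers, or 20–100% apically against buffer and air for tissue.
4. Pick recipe, strength and model together from that series, then compare eluates with equal-strength blanks to isolate the resin's contribution.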